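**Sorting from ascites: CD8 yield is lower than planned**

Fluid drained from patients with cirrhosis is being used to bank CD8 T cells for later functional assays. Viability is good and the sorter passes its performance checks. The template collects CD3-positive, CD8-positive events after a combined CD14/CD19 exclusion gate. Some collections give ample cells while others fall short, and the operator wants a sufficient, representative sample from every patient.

Move CD14 to a separate channel and collect live, single CD3-positive, CD8-positive lymphocytes whether or not they stain for it. Scatter and CD3 will keep macrophages out.

CD8 T cells in ascites can display CD14 that seems to come from myeloid cells. The existing template may reject roughly a quarter of the CD8 population, varying by patient, and deplete the bank of potent cytokine producers. Evidence on this subset's frequency is inconsistent across laboratories, so measure the CD14-positive share in each fresh collection to see how much loss it explains.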